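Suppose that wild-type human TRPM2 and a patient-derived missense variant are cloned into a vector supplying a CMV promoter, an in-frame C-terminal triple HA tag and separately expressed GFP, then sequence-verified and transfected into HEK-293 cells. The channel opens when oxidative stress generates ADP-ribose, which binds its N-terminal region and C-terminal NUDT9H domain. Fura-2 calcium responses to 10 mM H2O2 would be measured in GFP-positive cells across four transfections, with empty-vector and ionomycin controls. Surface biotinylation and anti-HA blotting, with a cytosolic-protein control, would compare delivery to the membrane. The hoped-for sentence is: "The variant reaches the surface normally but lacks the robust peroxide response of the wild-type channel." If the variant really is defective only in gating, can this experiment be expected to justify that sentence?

The sentence needs normal surface delivery, a silent variant and a robust wild-type response. Peroxide at 10 mM is harsh and can raise calcium without TRPM2, but the empty vector measures that background. Ionomycin shows that unresponsive cells can still report calcium, GFP selection handles differing transfection efficiency, and the cytosolic control catches biotin entering leaky cells.

That leaves the wild-type response, which I have been taking for granted. My reference is really wild type with a triple HA tag, roughly thirty extra residues attached directly to the end of NUDT9H. In human TRPM2, that domain has to bind ADP-ribose and move against neighbouring parts of the tetramer to open the pore. An extension there could disturb gating while leaving folding and trafficking intact. I don't know that this one does, but nothing stated shows that it is tolerated.

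Would any control settle it? Sequencing confirms only the construct, GFP is a separate protein, and ionomycin bypasses the channel. The HA blot would look just as good for a channel that cannot open. If the tag interferes, both proteins could reach the surface and both respond like empty vector. I would see that the experiment had failed, but I could say nothing about the variant's gating, even if its defect were real.

Moving the tag to the N terminus is not automatically safe, since that region also takes part in activation. However, the calcium measurement needs no tag, because GFP already identifies the cells. Biotinylation needs only an antibody that recognizes both proteins equally, and using untagged channels throughout would make both halves of the sentence describe the same molecules.

So I can't count on the present design to justify the sentence. I would restore the native stop codon in both constructs and blot with a TRPM2 antibody whose epitope lies away from the substitution. I would then confirm that untagged wild type responds well above empty vector before running the four transfections.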